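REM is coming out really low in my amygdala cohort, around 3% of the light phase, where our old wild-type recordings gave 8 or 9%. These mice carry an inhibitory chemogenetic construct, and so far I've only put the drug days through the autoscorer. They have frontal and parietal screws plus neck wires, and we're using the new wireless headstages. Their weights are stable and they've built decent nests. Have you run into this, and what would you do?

My first suspect is the autoscorer, especially if it was trained on your old hardware. Different gain and filtering can get REM labelled as wake or NREM. Hand-score two or three midday hours from a few mice on both drug and baseline or vehicle days, then autoscore the same files.

- If you find REM that the software missed, retrain it on wireless recordings. Check that it reads the parietal channel, where theta is strongest, and that EMG noise isn't hiding atonia.
- If REM is truly low only on drug days, it could be the drug or your manipulation, since the amygdala does influence REM. Give the same dose to construct-free mice, as CNO and other ligands can alter sleep themselves. If theirs drops too, lower the dose. If it doesn't, you may have a result.
- If it is also low after vehicle, mainly in the first few hours, suspect injection stress and habituate them to handling.
- If it is low even on undisturbed days, allow another week with the headstage and check that the room isn't cold. Good weights and nests make this less likely.

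Use each mouse's vehicle day as the comparison, and check that the old 8 or 9% was a share of recording time rather than of total sleep.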